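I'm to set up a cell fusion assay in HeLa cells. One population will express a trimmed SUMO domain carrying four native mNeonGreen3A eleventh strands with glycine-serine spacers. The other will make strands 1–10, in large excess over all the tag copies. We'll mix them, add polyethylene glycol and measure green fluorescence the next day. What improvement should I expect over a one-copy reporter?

The usual worry is that four sites will exhaust the large fragment, but we'll have plenty to spare. What bothers me is keeping identical hydrophobic segments so close together. Where molecules associate, the quantity present can far exceed the quantity that reports. In protein NMR, a properly folded domain can lose its core signals just by clumping, although all of it is still in the tube.

Likewise, all my strands would be expressed, but few might be free to complete a barrel. The known figure for four native copies is about 1.3 times one, with self-association the probable cause. I should expect little improvement, and could misread faint fused cells as unfused.

The native strand therefore shouldn't be repeated whole. I'll cut each repeat back to its first 13 residues, dropping the aspartate and two methionines, and keep the spacers. On that base I'll add one or two terminal aspartates, with or without changing phenylalanine 12 to tyrosine. A lone strand has no neighbour to stick to, so I'll screen these as four-copy arrays against the native array, looking for a little over twice the single-tag signal.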